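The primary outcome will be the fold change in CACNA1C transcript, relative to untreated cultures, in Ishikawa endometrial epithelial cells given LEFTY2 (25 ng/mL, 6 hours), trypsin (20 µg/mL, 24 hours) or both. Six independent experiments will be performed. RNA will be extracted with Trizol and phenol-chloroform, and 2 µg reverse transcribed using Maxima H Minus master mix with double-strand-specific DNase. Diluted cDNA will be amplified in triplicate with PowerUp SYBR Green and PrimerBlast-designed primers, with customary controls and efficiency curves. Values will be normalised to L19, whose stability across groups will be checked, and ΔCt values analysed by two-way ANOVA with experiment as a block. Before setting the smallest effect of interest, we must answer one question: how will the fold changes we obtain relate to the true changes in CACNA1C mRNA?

Let's start with how many molecules reach a well. At roughly 20 pg of RNA per cell, 2 µg represents about 100,000 cells, and loading a hundredth of the cDNA gives us 1,000 cells' worth. CACNA1C may be scarce in an epithelial line, but even 0.1–1 transcript per cell supplies roughly 100–1,000 copies before reverse transcription losses. Sampling noise is then around 3–10% per well, or somewhat more after those losses. It would become troublesome near ten copies, which we would recognise from late, scattered triplicates.

Next we set genomic DNA beside that, since a constant background would pull fold changes towards one. If DNA were 1% of the extracted material, a well would receive 0.2 ng, or about 60 copies of the locus. That could matter untreated, but DNase removing roughly 99% leaves less than one copy, and intron-spanning primers would reduce the contribution further. To turn a true twofold rise into 1.8-fold, background would have to equal a quarter of the baseline transcript signal. No-RT and no-template controls that are blank, or at least five cycles later, limit it to about 3%.

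Finally, we ask whether anything runs out or bends the scale. The 2 µg input is within the usual capacity of this reverse transcriptase, and a constant conversion yield cancels in the ratio. If amplification were 1.9-fold per cycle and we assumed two, a true doubling would read about 2.1-fold, which our efficiency curves let us correct. A shift in L19 would pass directly into the result, but we are already checking that.

We should therefore expect the measured fold changes to track the true changes in CACNA1C mRNA relative to L19 closely, without material compression or inflation. We can set the smallest effect on biological grounds. Around 1.5-fold, or 0.58 cycles, is technically reasonable, with power depending mainly on variation between experiments.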